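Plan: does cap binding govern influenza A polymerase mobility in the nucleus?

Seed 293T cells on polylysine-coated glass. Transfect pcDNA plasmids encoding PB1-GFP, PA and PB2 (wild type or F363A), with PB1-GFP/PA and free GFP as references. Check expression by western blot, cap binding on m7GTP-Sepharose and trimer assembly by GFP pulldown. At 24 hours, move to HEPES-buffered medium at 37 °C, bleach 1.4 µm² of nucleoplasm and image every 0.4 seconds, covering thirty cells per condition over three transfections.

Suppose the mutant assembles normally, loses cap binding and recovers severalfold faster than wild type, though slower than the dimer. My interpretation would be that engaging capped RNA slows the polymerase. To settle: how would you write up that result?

Recovery after bleaching tells us how quickly fluorescent PB1 is replaced, which depends on diffusion and on time spent attached to anything slow. It does not identify the attachment, so we need to consider what else F363A could change.

The simplest alternative is that the mutant leaves more PB1-GFP in fast dimers. Normal assembly, assuming comparable expression, makes that unlikely to explain a severalfold shift. Size is no better an explanation, since the two trimers have essentially the same mass. Imaging every 0.4 seconds will probably miss much of the free GFP recovery, but that would not create a difference between slower complexes.

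The harder alternative is RNA polymerase II. The viral trimer binds its phosphorylated tail through protein contacts, which could tether it to chromatin right beside nascent caps. F363A removes an aromatic residue from the cap pocket, and could also disturb that domain's folding or the conformations the trimer adopts. Suppose caps contributed nothing to retention, but the mutation weakened Pol II association. We would still see normal assembly, no m7GTP binding and faster recovery, with residual contacts keeping the mutant slower than the dimer. Inhibiting transcription would not separate these explanations, because it changes both Pol II and the supply of nascent caps.

We should therefore write: "F363A increases the nuclear mobility of the polymerase without detectably impairing assembly, which may reflect loss of cap binding or altered association with host transcription machinery." I am confident in that wording, but see a substantial risk in crediting capped RNA. Before doing so, we should probe the existing GFP pulldowns for Pol II after nuclease treatment, and put an independent cap-pocket mutant, such as F404A, through the same assays. If both mutants retain Pol II and move faster, your interpretation becomes persuasive. If one loses cap binding yet stays slow, caps are probably not the main brake.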